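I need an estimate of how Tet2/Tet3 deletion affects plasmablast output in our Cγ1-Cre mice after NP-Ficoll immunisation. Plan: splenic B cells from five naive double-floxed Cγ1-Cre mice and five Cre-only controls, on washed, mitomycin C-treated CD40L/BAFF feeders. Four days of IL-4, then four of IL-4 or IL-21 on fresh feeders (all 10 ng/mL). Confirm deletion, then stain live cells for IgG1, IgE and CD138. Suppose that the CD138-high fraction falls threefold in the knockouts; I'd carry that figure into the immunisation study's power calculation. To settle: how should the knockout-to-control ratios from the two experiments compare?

Carrying the ratio across requires both that TET loss has a similar effect in the two settings and that a similar share of responding cells loses the genes.

On the first point, feeders supply sustained CD40L, BAFF and cytokines, so the phenotype might be peculiar to those stimuli. This could alter its size, but both genotypes share the conditions, and TET-dependent demethylation is part of the general plasma cell programme. There is little reason to dismiss the defect as a culture artefact.

The second point matters much more. Cγ1-Cre is expressed when the γ1 locus is transcribed, which CD40L and IL-4 induce in most cultured cells, days before plasmablasts are scored. NP-Ficoll is a T-independent type 2 antigen that drives a rapid extrafollicular response, dominated by IgM and IgG3, with little IL-4 or CD40 help. Many, probably most, responding cells will never express enough Cre, or will delete too late to affect differentiation. Confirming deletion in culture says nothing about these cells.

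As a rough illustration, if timely deletion cuts output to one third but occurs in only 10 to 30% of responders, the overall knockout-to-control ratio is about 0.93 to 0.80. Even a ratio of 0.5 would require timely deletion in three quarters of them. The small IgG1 subset might show a clearer defect, but would barely move the total.

The ratio after NP-Ficoll should therefore be much closer to one than the culture's 0.33, and a study powered for a threefold fall would be badly underpowered. A pilot measuring deletion in sorted NP-specific plasmablasts would establish the actual coverage. Testing the NP-Ficoll response properly calls for a driver that deletes beforehand, such as CD19-Cre or an inducible Cre. If Cγ1-Cre must be kept, a T-dependent antigen such as NP-CGG in alum is appropriate, with its own pilot effect size.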